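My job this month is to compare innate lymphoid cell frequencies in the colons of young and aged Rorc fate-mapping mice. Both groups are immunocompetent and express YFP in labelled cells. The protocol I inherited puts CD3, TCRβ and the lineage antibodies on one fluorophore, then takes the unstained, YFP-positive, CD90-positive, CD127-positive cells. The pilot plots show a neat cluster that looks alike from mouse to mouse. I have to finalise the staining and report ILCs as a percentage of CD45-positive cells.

αβ T cells carry the Rorc fate label too, and they can lose surface CD3 and receptor together while keeping CD5 high. They so outnumber ILCs that slight leakage could fill roughly 40–80% of my gate. The shared dump channel makes dim cells harder to see, and CD90 and CD127 occur on both cell types. A neat, reproducible cluster therefore tells me nothing about purity.

The essential change is to exclude CD5-positive cells before I call anything an ILC. I will work in this order.

1. I will stain for CD3, TCRβ and CD5, giving CD5 its own channel.
2. I will gate live, single, CD45-positive, lineage-negative, CD3-negative, TCRβ-negative, YFP-positive cells.
3. I will display CD5 within that gate, set the boundary with a fluorescence-minus-one control and the sample's own T cells, and keep the negative cells.
4. I will measure the CD5-positive fraction, f, in every colon and calculate corrected frequency = apparent frequency × (1 − f). The expected range rests on little evidence, and age could change f, so I cannot borrow a value.
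5. I will show the CD5 plot beside the frequencies.

To check identity, I can sort both CD5 fractions and measure Trac and Trdc by quantitative PCR against αβ T cells, γδ T cells and a non-T-cell control. Abundant Trac in the positive fraction would support αβ T cell identity, though it would not prove receptor rearrangement. My retained cells should resemble ILCs from RAG-deficient reporter mice, whose gate should lack CD5-positive cells.

The pilot had no CD5 stain, so I must either repeat it or describe those cells by their markers and state that many may be T cells. Even the cleaned gate includes former RORγt expressers, so any claim about current ILC3s will need RORγt staining.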